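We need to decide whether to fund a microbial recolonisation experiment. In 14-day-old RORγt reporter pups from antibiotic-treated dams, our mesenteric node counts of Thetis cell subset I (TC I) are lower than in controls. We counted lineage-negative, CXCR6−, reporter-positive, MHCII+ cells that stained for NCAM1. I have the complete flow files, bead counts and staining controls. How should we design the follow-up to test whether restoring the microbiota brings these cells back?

First establish that the cells were lost. TC I express so little RORγt that a reporter gate normally misses nearly half of them at this age and site. If antibiotics dimmed the reporter further, your count would fall even with cell numbers unchanged. Reanalyse your existing files before committing animals.

1. Select live, single CD45+ events.
2. Exclude cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
3. Remove CXCR6+ events to exclude lymphoid tissue inducer cells.
4. Delete the reporter requirement and take all MHCII-high cells. This is the decisive change. Back-gating your original TC I will help place the MHCII boundary.
5. Set NCAM1 positivity with a fluorescence-minus-one control, and treat every cell in that gate as TC I.
6. Calculate each total as gated events × (beads added ÷ beads acquired) ÷ fraction of the sample stained.
7. Split the final gate by reporter signal, using a reporter-free mouse for the cutoff. Record the total and both fractions per pup. Controls should be roughly half positive.

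Doubling the old counts would assume that treatment leaves RORγt expression alone, which is the very thing in question. A RORγt-Cre fate-mapping cross would not settle it either, since most reporter-negative TC I stay unlabelled.

If the total falls, proceed with untreated, antibiotic-treated and recolonised groups, using several litters each and total TC I as the endpoint. If the total holds while the positive fraction shrinks, the follow-up should instead ask whether microbes affect RORγt expression in TC I.

The expected split rests on one reporter at one age and site, and the gate needs validation if treatment causes inflammation. AIRE expression would support the identity of the reporter-negative cells in treated pups, and sorting and sequencing them would be stronger evidence.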